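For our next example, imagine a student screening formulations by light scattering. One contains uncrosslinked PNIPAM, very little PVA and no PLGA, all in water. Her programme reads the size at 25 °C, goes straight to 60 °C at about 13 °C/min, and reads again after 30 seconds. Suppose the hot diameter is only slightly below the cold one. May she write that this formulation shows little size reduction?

Some of you will want to blame the heating, and it is sensible to check. Particles containing uncrosslinked PNIPAM finish larger in water if they are taken slowly through the transition. Magnetite-loaded blends that would roughly halve in diameter after a jump hardly shrink at 0.1 °C/min. So if a flat result came from a long series of steps and holds, we would ask for a direct jump before believing it.

Now look at her programme. It already is a direct jump, with no pauses near 32 °C. There is no slow ramp here to mask anything. Look at the composition too: PVA-poor formulations without PLGA barely shrink even when heated quickly. Her reading is what we should expect.

She finishes in the ordinary way, cooling to 25 °C to confirm that the starting distribution comes back, and stating whether her sizes are weighted by volume or intensity. Then she writes her sentence: this formulation shows little size reduction in water on heating from 25 to 60 °C at about 13 °C/min.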